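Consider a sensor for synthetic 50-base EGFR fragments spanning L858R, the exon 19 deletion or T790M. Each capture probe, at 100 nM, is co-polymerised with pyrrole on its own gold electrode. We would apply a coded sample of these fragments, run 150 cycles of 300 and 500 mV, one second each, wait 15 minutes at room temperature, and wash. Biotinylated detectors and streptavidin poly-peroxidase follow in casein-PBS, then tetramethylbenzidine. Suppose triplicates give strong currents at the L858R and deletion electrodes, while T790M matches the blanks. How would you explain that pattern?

We hybridise and wash at room temperature, where a probe may tolerate a mismatch, so we should consider whether one fragment could light up two electrodes. That would require the targets to share a substantial stretch of sequence. Here they come from different parts of EGFR: the deletion lies in exon 19, T790M in exon 20 and L858R in exon 21. Each probe therefore faces essentially unrelated sequences in the other two fragments, and a few chance base pairs will not survive washing. Distinguishing a point mutant from its own wild-type sequence would be much harder, but our sample is drawn only from the three synthetic mutant fragments.

The blank-level T790M current also argues against general sticking of DNA or peroxidase to polypyrrole, since that electrode has the same coating and meets the same reagents.

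We conclude that the coded sample contains the L858R and exon 19 deletion fragments, each captured by its own probe, and no detectable T790M fragment.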